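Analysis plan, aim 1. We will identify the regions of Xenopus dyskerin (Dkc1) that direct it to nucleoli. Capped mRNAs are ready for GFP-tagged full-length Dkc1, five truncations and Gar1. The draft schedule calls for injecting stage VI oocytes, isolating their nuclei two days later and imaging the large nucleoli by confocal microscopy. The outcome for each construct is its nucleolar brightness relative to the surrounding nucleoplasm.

Move this aim to embryos, and test full-length Dkc1 first. Oocyte nucleoli predate the injection, and tagged Dkc1 does not detectably accumulate there even though Gar1 does, probably because native Dkc1 rarely vacates its sites. The truncations would therefore have no targeting to lose. In embryos, Dkc1 does accumulate.

We will inject 100–500 pg at the one- or two-cell stage, titrate to the lowest clearly visible dose and image after gastrulation. Truncations will be scored only once the full-length fusion gives a background-subtracted nucleolar-to-nucleoplasmic ratio clearly above one.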